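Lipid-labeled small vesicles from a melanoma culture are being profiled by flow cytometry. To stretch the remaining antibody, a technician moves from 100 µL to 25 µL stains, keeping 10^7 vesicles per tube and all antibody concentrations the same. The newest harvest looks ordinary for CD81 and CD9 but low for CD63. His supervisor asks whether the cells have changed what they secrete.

**Do the ordinary CD81 and CD9 values show that staining worked?**

They show it only for those markers, at best. Reducing the volume can leave both untouched while cutting the CD63-positive percentage to around a quarter. The technician should restain this harvest in 100 µL with 10 µg/mL anti-CD63 before proposing a biological change.

**Would doubling the antibody in 25 µL settle the matter?**

It would not, because the undercount can persist at the higher concentration and so mimic saturation. The reason is unresolved, since a larger reaction both dilutes the vesicles and provides more antibody for each one. Brightness is also a poor guide, as it can hold steady while the percentage shifts.

**How should he find an affordable protocol?**

For every antibody, he should test 2.5–20 µg/mL against 2.5 × 10^6 to 10^7 vesicles in both volumes, gating on an isotype at each dose. He keeps the cheapest combination that added antibody, added volume and reduced input cannot improve. Using 2.5 × 10^6 vesicles in 25 µL may work, provided it agrees with the full reaction. The evidence covers one line and one antibody per marker, so his own comparison decides.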